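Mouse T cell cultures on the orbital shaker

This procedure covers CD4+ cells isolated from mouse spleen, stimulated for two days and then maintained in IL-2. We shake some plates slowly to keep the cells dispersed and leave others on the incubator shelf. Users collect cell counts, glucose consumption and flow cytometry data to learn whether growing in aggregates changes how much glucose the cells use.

The customary analysis treats both groups as equally activated because they were stimulated together, but activation can drift afterward. In activated primary human CD4+ cells, gentle agitation can reduce surface CD25 and ICAM-1 despite added IL-2. That evidence is slim, labs disagree, and it may not carry over to mice, so test it here.

1. Divide each animal's stimulated cells among identical plates at one volume and density, because well width also affects contact.
2. Stain CD25 and ICAM-1 at division, near 48 hours and at each glucose reading. Equal growth does not prove equal activation.
3. Record brightness across all live single cells as well as percent positive, since dimmer cells may remain positive.
4. Calculate log2(shaken intensity / shelf intensity) for each animal and marker. Negative values suggest reduced activation, which can itself lower glucose use.
5. Inspect aggregates and viability to confirm harmless dispersal.
6. If the markers decline, attribute metabolic differences jointly to shaking, contact and activation. Block LFA-1 in shelf plates to examine contact without movement.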